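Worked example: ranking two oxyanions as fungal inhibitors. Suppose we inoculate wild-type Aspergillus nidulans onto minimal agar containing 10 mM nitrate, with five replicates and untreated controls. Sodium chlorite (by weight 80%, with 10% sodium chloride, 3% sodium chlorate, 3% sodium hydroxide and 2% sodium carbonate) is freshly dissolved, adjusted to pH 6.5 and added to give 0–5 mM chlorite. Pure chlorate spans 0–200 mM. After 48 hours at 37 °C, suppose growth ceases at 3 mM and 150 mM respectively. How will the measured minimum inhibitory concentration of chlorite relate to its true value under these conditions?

Chlorite is an oxidant that damages cells directly, whereas chlorate toxicity is largely tied to the nitrate assimilation machinery, which can reduce it to chlorite. Because the commercial salt is dosed by its actual chlorite content, its 80% purity is already accounted for.

Could the accompanying chlorate be causing the inhibition? Supplying 3 mM chlorite takes about 270 mg of sodium chlorite per litre, or 340 mg of reagent. This brings roughly 10 mg of sodium chlorate, or 0.1 mM. Pure chlorate stops growth on the same medium only at 150 mM, about 1,500 times more, so the impurity contributes negligibly. The added sodium chloride, about 0.6 mM, is harmless, and adjusting to pH 6.5 neutralises the alkali from the hydroxide and carbonate.

The measured minimum inhibitory concentration of 3 mM should therefore match the true value under these conditions, within the spacing of the concentrations tested. Chlorite is the stronger inhibitor, by about 50-fold on a molar basis.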